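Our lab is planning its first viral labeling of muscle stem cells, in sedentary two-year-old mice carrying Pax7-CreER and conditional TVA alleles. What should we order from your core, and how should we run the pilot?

Order a concentrated EnvA-pseudotyped lentiviral fluorescent reporter, ideally at least 10^8 infectious units/mL on TVA-expressing cells. Satellite cells in old, sedentary mice rarely divide, and RCAS favors dividing cells. Concentrated RCAS by tail vein on three consecutive days may still label enough without injuring the muscle. This varies between labs and may not hold at two years, so if you add an RCAS arm, check the labeled fraction before relying on it.

Give tamoxifen at 75 mg/kg daily for five days, monitor weight, and wait a week. In three or four mice, inject 20 to 30 microliters of lentivirus into one tibialis anterior and vehicle into the other. Include Cre-negative controls and a spare aged animal or two.

After two weeks, measure labeling by flow and confirm with Pax7 staining away from the needle track, where cells get activated. As a positive control, inject a separate group three days after muscle injury. If that also fails, check TVA expression and titer. If injury suits your question, RCAS becomes a more dependable alternative.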